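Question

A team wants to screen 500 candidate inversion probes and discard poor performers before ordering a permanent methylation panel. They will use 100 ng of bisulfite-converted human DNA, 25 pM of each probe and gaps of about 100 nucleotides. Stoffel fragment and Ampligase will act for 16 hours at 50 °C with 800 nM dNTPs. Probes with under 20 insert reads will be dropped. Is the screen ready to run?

Model answer

Candidates are being judged at a single, well-supplied setting of a synthesis step. Useful output often peaks at moderate drive, beyond which faulty products take over. Implant coatings illustrate this: polymer chains grown without restraint can provoke more scarring than very short ones, probably because the surface becomes rough.

In the screen, nucleotide supply provides the drive, and the faulty products are empty or chimeric circles. If these dominate, sound probes will miss the threshold and be discarded for a fault of the reaction.

The screen is therefore not ready. With this enzyme pair on converted DNA, more dNTP can yield fewer inserts, although kinetics suggests the opposite. The mechanism is unproven and other labs' results are mixed, so the team should test it. They should keep the 16-hour fill at 50 °C, start from 5–50 nM, and sequence the full panel at 5, 50 and 500 nM. From the conditions with high insert fractions, they should pick the one covering most targets. Only then should they drop probes, expecting that roughly half of an unbalanced pool may still miss the threshold.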